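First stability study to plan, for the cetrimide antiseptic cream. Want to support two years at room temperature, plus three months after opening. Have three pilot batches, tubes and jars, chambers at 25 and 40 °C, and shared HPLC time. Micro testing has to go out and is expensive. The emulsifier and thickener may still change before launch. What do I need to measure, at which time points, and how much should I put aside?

I'd run a lean three month screen now and start the formal study once the formula is fixed, because changing the emulsifier or thickener can alter both physical stability and cetrimide activity. Anionic ingredients such as carbomer are a particular risk, since they can bind the positively charged cetrimide and weaken it even when HPLC shows full content.

1. For the screen, test both packs at 25 and 40 °C at 0, 1 and 3 months. Check appearance, pH, viscosity, droplet size and weight loss, and add three freeze-thaw cycles. Assay at the start and end, and send the leading formula for one preservative efficacy test. Suppression is hard to predict from the ingredient list, so also request one short-contact kill test against cetrimide alone at the same concentration and pH. If the cream misses your kill target, add suspect ingredients to cetrimide one at a time to find what to replace.
2. For the formal study, follow ICH Q1A with three final-formula batches in each launch pack. Pull at 0, 3, 6, 9, 12, 18 and 24 months at 25 °C/60% RH, and 3 and 6 months at 40 °C/75% RH. Significant change at 40 °C means you need 30 °C data, as do hot markets. Water-permeable packs also need a low-humidity water loss assessment.
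3. At every pull, repeat the physical checks and measure cetrimide, any preservative and degradation products. Cetrimide barely absorbs UV, so check that your HPLC has a suitable detector, such as charged aerosol or evaporative light scattering.
4. Send out microbial limits at 0, 12 and 24 months and at 6 months accelerated. Test preservative efficacy on one batch per pack at 0, 12 and 24 months, and antiseptic activity at the start and end.
5. For the opened claim, remove cream as a user would for three months, testing chemistry, physical properties and micro before and after. Use two batches, one near expiry.

Nine pulls at three packs each, plus roughly 20 for micro and in-use testing and a reserve, comes to about 70 packs per batch per format. At 50 g each, that is 21 kg overall, but confirm the outside lab's sample requirements before filling. Launching in tubes alone would halve the work and make the opened claim easier to support.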